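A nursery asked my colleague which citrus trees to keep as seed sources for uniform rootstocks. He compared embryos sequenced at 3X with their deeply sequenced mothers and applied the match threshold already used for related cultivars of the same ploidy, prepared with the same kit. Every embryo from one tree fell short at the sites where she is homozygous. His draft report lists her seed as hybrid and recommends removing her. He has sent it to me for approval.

The removal should wait. Some genotypes match their own DNA so poorly at low coverage that their clones resemble hybrids, and sharing ploidy, depth and kit does not exclude this. Prepare one to three new libraries from each mother, sequence them at 3X, and score them exactly like embryos. If this tree's replicates also fall short, fit her a separate fifth-percentile cutoff, since embryos scoring alongside them show no sign of foreign pollen. If her replicates score normally, the hybrid calls are supported. Check heterozygous matches too, then recalculate her clonal share before advising the nursery.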